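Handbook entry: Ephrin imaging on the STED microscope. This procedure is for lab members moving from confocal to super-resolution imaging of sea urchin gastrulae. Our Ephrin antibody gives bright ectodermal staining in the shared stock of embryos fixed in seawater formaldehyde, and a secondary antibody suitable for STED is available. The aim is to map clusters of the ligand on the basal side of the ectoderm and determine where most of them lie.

1. Start with live embryos. Most Ephrin signal lies on cytonemes, basal actin projections 0.1–0.2 µm wide. Seawater formaldehyde, ordinary buffered formaldehyde and methanol lose them while leaving convincing ectodermal staining. Better resolution cannot recover them from the shared stock.
2. Make fresh PEM fixative: 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. It preserves cytonemes, probably by removing calcium and stabilizing the cytoskeleton.
3. Draw off nearly all the seawater, because its calcium consumes EGTA.
4. Fix for 20 minutes at room temperature in at least 20 volumes, which dilutes any remaining seawater.
5. Wash gently in PBS and stain spares with phalloidin beside seawater-fixed siblings. The concentrations, volume and temperature are conventional starting points, so confirm that long projections and an intact blastocoel survive.
6. Block and stain for Ephrin and actin, so that threads can be verified in both channels. Ventral cytonemes lack Ephrin and provide a negative control.
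7. Image at least 15 µm into the blastocoel, because cytonemes can extend that far.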